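Comparing malaria parasite lines is meant to reveal which protein makes infected red cells cling to uninfected ones. Keeping only variants unique to the clinging line can exclude the true adhesin, which other parasites transcribe weakly. The unique variant may be a passenger, possibly sharing the cell surface with it.

Electrical recording identifies proton channels partly by current size and the voltage at which current reverses. In small, fragile immune cells, leak shifts that apparent voltage, and the usual limits would probably reject many good recordings. In both fields, a requirement fitted to textbook positives excludes real ones without a hearing.

Exercise.

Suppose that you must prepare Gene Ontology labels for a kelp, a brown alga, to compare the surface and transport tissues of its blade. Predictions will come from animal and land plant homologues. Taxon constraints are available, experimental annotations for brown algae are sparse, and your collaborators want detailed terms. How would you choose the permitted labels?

Solution. The tempting requirement is that a term have no forbidden ancestor. Like exclusivity or an ideal reversal voltage, this may be missing from true cases. A kelp process named under another lineage's tissue would be rejected, making the blade seem less specialised. This is a suspicion for kelp, though in green plants deleting constrained branches does remove curated biology.

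Unlike a rejected protein, a rejected term may have little evidence available to test it, so expect gaps in any remedy. Collect experimental terms across brown algae, add terms restricted to that clade, and include their ancestors. Review constraint conflicts individually, and search the excluded terms for known kelp functions to add by hand. Map remaining predictions to their most specific allowed ancestors, keeping the originals. If coverage stays poor, report only broad categories from a GO slim, a condensed version of the ontology.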